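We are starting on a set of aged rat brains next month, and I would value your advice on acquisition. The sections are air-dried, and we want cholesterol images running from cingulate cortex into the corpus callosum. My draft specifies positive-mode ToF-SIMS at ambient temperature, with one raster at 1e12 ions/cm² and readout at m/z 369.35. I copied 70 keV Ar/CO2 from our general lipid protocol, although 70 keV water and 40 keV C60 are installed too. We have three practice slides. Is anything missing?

Put water clusters on a practice slide first, and confirm that they show the cingulate cortex before you commit the aged tissue. Beam choice can decide whether you see grey matter cholesterol at all.

Your lipid protocol probably uses Ar/CO2 for its low fragmentation. However, a soft impact can also produce few ions, and Ar/CO2 does not boost ionisation as water does. For your ion and preparation, even the much harder 40 keV C60 should give stronger, sharper images. C60 is an uncertain default, though, because some laboratories barely detect grey matter cholesterol with it, for reasons that remain untested.

To set up the water beam, divide its energy by the target energy per mass and by the mass of one constituent. Here that is 70,000 eV ÷ 0.20 eV/u ÷ 18 u, so aim near 20,000 molecules per cluster.

On the practice slides, assign each beam about five unexposed fields in cortex and five in corpus callosum. Hold the dose at 1e12 ions/cm² throughout, since equal acquisition times need not deliver equal doses. Divide each field's m/z 369.35 counts by dose times area in cm², then average those yields for each beam and region.

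Either water or C60 may come out ahead. Water is stronger on pure cholesterol films, but tissue can change the order, and there is too little replication to predict your gap. If you only need bright maps, choose whichever shows both regions best. If you want relative amounts, stay with water, which seems to suffer less from matrix effects.

During the real run, recheck any nearly empty cortex with water before attributing it to age. Compare the callosum-to-cortex signal ratio with concentrations measured independently, for example in dissected neighbouring tissue.

Finally, state in the protocol that this choice covers single-pass positive mode. Negative-mode work at m/z 385.35 should use water near 0.35 eV/u, and depth profiling needs separate validation.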